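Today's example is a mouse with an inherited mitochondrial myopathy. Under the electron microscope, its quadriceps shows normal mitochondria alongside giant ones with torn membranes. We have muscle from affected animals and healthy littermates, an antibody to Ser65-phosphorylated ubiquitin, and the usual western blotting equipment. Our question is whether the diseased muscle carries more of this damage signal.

A centrifuge sorts particles by how fast they sediment, and our standard mitochondrial spins were designed around healthy organelles. A giant one might fall with the nuclei. A torn one might shed fragments that stay in suspension. Either way, you could pour your answer down the sink.

In flies lacking parkin, whole-animal lysate reveals plenty of phospho-ubiquitin, while crude mitochondrial fractions show little increase. The mark sits on just such abnormal organelles. We do not know exactly how they are lost, and for our mouse the loss is only a possibility. So we begin with everything, and test it.

First, match the animals for age and take the same muscle from each.

Second, put the tissue straight into cold RIPA. That is 50 mM Tris at pH 7.4, 150 mM sodium chloride, 1% NP-40, 0.5% deoxycholate and 0.1% SDS, plus protease and phosphatase inhibitors. This is the step that matters most, because detergent must reach the membranes before you discard a pellet.

Third, bead-beat in ten-second bursts, cooling between them. Three suffice for flies, but mouse muscle may need more. Allow ten minutes on ice.

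Fourth, spin at 21,000 × g for five minutes, transfer the clear liquid, and spin that for another ten.

Fifth, blot thirty micrograms in LDS buffer and divide each lane's signal by its total-protein stain. Check that the deubiquitinase USP2 removes the signal.

Finally, should you want isolated mitochondria, blot all pellets and supernatants alongside the total, for both genotypes. Trust the isolation only if it preserves the difference. Do not let a handsome ATP5A band persuade you, since the marked organelles in those flies are depleted of it. For evidence that involves no extraction at all, immunostain muscle sections.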